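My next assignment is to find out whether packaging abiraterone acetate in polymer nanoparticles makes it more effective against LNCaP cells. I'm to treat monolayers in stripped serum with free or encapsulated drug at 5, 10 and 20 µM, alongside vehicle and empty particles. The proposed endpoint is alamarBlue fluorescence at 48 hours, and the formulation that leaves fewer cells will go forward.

That endpoint could reverse my ranking. Free abiraterone acetate at 10–20 µM increases alamarBlue signal in these cultures, while DNA and ATP are unchanged or slightly lower. If the particles deliver more drug, they might give brighter wells and look worse. If they deliver none, they might look better. Drug in cell-free medium won't expose this, since it leaves the fluorescence unchanged.

I'll measure DNA with PicoGreen in every arm and ATP with CellTiter-Glo on a sister plate, expressing free drug relative to vehicle and loaded particles relative to empty ones. I'll also add particles to the DNA and ATP standards to look for interference.

Is this certain to give me true cell numbers? No. Both assays are free of the false rise with unpackaged drug, but how closely they match direct counts in these conditions is an open question, and my particles are a new variable. I'll therefore count cells in extra control and top-dose wells, and rank the formulations by DNA once the counts support it.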